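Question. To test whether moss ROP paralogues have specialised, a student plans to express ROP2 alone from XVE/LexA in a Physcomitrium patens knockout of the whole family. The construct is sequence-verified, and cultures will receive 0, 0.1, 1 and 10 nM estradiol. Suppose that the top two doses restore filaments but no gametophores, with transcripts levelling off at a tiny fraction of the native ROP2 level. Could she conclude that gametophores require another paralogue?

Model answer. A mutation in the transgene would be most people's first concern, but the sequence has been verified.

The weakness is that a limit is being inferred from a few widely spaced inputs. Agreement between two neighbouring points does not establish a maximum, and large gaps conceal the order in which responses appear. A shortage of activity can then pass for a missing kind of activity.

Here, 1 and 10 nM supply the apparent ceiling, yet some XVE lines need 1 µM for full induction. The reason for such differences is unknown. The transcript benchmark is also misleading, because the transgene replaces a whole family, of which native ROP2 supplies only about a fifth. She could thus claim specialisation when the plants simply have too little ROP.

She should repeat the experiment with 5 nM and 1 µM plates, and titrate between 1 nM and 1 µM if the highest dose adds expression or rescue. Since graded rescue can also lie wholly below 1 nM, changing state with each doubling, she should include 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM to see where progress stops. Those thresholds should be read from morphology, as RT-qPCR may not resolve them, with gametophores scored at four weeks on ammonium-free medium. Finally, she should divide maximal transgene abundance by the summed wild-type abundance of all ROPs, and leave specialisation undecided if that fraction is well below one.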